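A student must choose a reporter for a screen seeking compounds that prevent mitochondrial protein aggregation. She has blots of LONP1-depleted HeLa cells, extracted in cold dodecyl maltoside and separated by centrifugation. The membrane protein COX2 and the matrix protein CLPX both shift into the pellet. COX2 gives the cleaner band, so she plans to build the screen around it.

Pellets from mild extraction hold both resistant aggregates and easily dispersed material.

Question 1. Why might her choice mislead? COX2 may be largely dispersible, so hits could merely improve its extraction.

Question 2. What should she do first? She should split control and depleted lysates, sonicate one half of each on ice in detergent, then spin identically and compare pellet/(pellet + supernatant).

Question 3. Which reporter qualifies? She needs one whose excess pellet share survives sonication. If COX2 is released and CLPX stays, CLPX is her reporter for resistant aggregation.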